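A tiny spontaneous voltage blip in fly muscle is usually read as one vesicle of transmitter. At hyperexcitable synapses the blips are too big, probably because several vesicles discharge together, so using them as the unit undercounts release.

Sorting brain responses into clusters also tends to undercount, this time the task variables that neurons encode. One probable reason is that clusters for correlated variables run together. The mechanisms differ, but both methods can score a group as an individual.

Exercise

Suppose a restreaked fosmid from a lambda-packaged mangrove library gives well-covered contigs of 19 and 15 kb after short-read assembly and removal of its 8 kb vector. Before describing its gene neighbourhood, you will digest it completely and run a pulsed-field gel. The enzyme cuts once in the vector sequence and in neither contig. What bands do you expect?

Solution

The tempting calculation assumes one unit per object, although unresolved joining would hide extra units. The clone corresponds to the blip or cluster, and each vector-insert pair to a vesicle or variable. Assuming one pair could understate the backbones and wrongly make all the genes neighbours.

There are two possible answers. One interrupted insert, with a small gap lacking the site, gives a single band near 42 kb. But the circle may hold two separate inserts between two full vector copies, collapsed by assembly and hidden by trimming. That gives two fragments totalling 50 kb. Both circles fit lambda's range of roughly 38 to 52 kb, so the normal insert total cannot choose between them.

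Confirm the gel with long reads spanning each backbone into unique sequence on both sides. If vector separates the contigs, describe two neighbourhoods and assign their source organisms independently.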